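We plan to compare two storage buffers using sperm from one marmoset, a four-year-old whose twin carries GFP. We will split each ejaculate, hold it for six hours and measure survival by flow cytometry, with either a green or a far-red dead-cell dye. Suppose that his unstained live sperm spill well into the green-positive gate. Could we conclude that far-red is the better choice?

A glow in an animal once connected to a labelled neighbour raises the question of origin, since labels can end up far from their source. Tracer placed in the cerebellum, for instance, can reach adjacent neurons and add their connections to the wrong map. Marmoset twins share blood stem cells, and limited evidence shows that a non-carrier can have fluorescent sperm. Calling your male transgenic would therefore take PCR on sperm and on fibroblasts depleted of blood cells.

But that error needs an inference about where the signal came from, and you are asking only whether a channel is occupied. Green light from live sperm could be counted as dead-cell staining whichever twin's cells supplied it. So yes, use the far-red dye, set the gate with your normal unstained and killed samples, and compare the buffers as planned.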